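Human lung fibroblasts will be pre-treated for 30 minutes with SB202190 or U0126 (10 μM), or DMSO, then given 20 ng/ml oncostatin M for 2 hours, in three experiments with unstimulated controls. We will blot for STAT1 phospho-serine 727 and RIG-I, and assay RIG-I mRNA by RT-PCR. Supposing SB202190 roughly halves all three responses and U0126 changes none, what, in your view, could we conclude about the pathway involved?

SB202190 inhibits p38α and p38β, while U0126 blocks MEK1/2 and hence ERK1/2 activation. Oncostatin M can activate both pathways, and both can promote STAT1 serine 727 phosphorylation, so the comparison is informative.

One concern is selectivity at 10 μM. If SB202190 acted by blocking the ERK pathway, U0126 should have reproduced its effect, and if U0126 appreciably blocked p38, it should have lowered the responses too. The divergent results argue against both. SB202190 does inhibit some other kinases at this dose, but explaining the result through upstream STAT1 tyrosine phosphorylation would require substantial JAK inhibition, which is not a characteristic activity of the compound. p38 remains the most economical explanation, and a phospho-tyrosine 701 blot would check this cheaply.

A second concern is that U0126 might simply have failed. However, 10 μM with a 30-minute pretreatment normally suppresses ERK activation strongly, so this is unlikely with a sound stock. Phospho-ERK in the same lysates would document it.

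The more substantial limit is that three responses falling together need not form a chain. p38 also regulates mRNA stability and other transcription factors, so it could affect RIG-I independently of serine 727. This leaves the assignment to p38 intact but limits claims about the intermediate step.

The results would support the conclusion that p38 MAP kinase contributes to oncostatin M-induced STAT1 serine 727 phosphorylation and to RIG-I mRNA and protein induction, while MEK1/2–ERK1/2 is not detectably required at 2 hours. The remaining half could reflect other inputs or incomplete inhibition. A route from p38 through STAT1 serine 727 to RIG-I is a reasonable model, which could be tested by p38α knockdown and by comparing wild-type with S727A STAT1 in STAT1-depleted cells.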